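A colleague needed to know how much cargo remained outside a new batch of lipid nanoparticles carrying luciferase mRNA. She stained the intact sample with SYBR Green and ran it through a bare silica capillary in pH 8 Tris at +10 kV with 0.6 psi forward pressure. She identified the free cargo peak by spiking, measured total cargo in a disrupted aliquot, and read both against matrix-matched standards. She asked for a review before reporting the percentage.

The cargo is mRNA, and that makes her choice of conditions appropriate. Free mRNA resolves from lipid nanoparticles on bare silica under normal polarity with pressure, so its peak can be integrated as usual.

These settings cause trouble when the particles carry plasmid DNA. Free plasmid travels with the dye-stained particles, so the shared peak can be mistaken for free DNA, or the lack of a separate peak for complete encapsulation. A plasmid sample would call for a neutral coating to suppress electroosmotic flow and a run at about −10 kV with 0.6 psi. Her batch gives no reason to make that change, which would also sacrifice resolution among particle subpopulations.

The rest of her work is sound. Spiking supports the peak assignment, and using standards avoids comparing the fluorescence of exposed cargo directly with that of shielded cargo. She should correct both concentrations for dilution, calculate 100 × free mRNA concentration / total mRNA concentration, and report the result as planned.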